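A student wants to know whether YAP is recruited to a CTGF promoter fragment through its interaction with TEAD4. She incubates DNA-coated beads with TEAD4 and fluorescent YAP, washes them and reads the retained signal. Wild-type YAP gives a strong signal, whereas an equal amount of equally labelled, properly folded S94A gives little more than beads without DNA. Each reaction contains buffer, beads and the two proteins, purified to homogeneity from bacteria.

A hasty conclusion from S94A can credit TEAD with another protein's work. That happens in cells or lysates, where the mutation also weakens association with serum response factor (SRF), and where testing a TEAD requirement calls for depleting TEAD while keeping YAP wild type.

To see whether it applies here, write the signal as a sum:

Signal = background + recruitment through TEAD + recruitment through other partners.

Subtracting mutant from wild type cancels the background and leaves the loss through TEAD plus the loss through other partners. One difference cannot separate two unknown losses. These reactions, however, contain only purified YAP and TEAD4. Although CTGF responds to SRF in cells, there is no SRF in the tube, so the second loss is zero.

The ordinary mutant comparison therefore answers her question. She should subtract each protein's no-DNA background and calculate, across replicates:

Fraction of recruitment lost = 1 − (corrected S94A signal / corrected wild-type signal).

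A value near one supports recruitment through the YAP–TEAD4 interface in this mixture, and she can report it that way.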